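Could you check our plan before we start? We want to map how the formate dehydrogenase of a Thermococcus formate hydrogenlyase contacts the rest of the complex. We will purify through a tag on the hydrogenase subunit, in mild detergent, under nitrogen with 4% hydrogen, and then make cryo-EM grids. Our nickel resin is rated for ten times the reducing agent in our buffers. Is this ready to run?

Most people would ask whether the reductant will spoil the resin, but you are well within its rating.

I would look instead at the untagged partner, which must hang on through every step. Separations can undo fragile contacts while the core survives. Some complexes treated with a cross-linker, for instance, split on a native gel although they remain whole in solution, possibly because an interface is weakened.

Your chamber supplies a substrate, hydrogen, which can reduce the complex and might weaken its grip. You could get excellent maps that lack the contact you want.

In E. coli, purification under hydrogen keeps hydrogenase activity but loses almost all of the formate dehydrogenase, FdhF. Air retains some, despite damaging the [NiFe] site. For your enzyme this is only a suspicion, so split one cell batch and purify in both atmospheres with matched lysis and buffers. Compare the ratio of formate dehydrogenase to tagged subunit after gel filtration, and scale up in air if it retains more.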